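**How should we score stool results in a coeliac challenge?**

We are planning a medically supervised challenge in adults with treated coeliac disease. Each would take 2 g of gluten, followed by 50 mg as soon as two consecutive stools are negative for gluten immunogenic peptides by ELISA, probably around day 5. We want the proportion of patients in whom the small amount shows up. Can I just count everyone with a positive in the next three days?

**Best answer:** That count could run high. In healthy adults, excretion after 2 g of encapsulated gluten often stops and restarts, and it occasionally returns at about a week after several blank days. The late readings can match those from a new 50 mg dose, so neither two negatives nor the concentration identifies the source.

Put the 50 mg first if you can. In either order, time each positive from both doses. Provisionally allow half a day to three days for 50 mg and half a day to eight days for 2 g. A patient whose only positives for the second dose also lie in the first dose's window is "indeterminate, possible carryover". Give the proportion with these patients counted as detections, then as misses.

Timing may differ in coeliac disease, so have some patients skip the second dose and keep submitting every stool through its planned window. Confirm their positives on a fresh aliquot. If they stay negative, keep the schedule and the scoring rule, since a small group can miss a rebound. If any turn positive, review their diet and try a longer gap, beginning with two weeks after 2 g.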